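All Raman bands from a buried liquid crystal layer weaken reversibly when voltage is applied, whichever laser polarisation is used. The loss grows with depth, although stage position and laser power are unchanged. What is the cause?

The likeliest cause is that the voltage reorients the liquid crystal and so changes the optics of the layer above the focus. Switching changes the refractive index the light sees, which shifts and aberrates the focus, and less Raman light gets through the confocal pinhole. The effect accumulates with the thickness crossed, and a fixed stage does not guarantee a fixed sampling volume.

There are three contributions worth separating:

1. Defocus and aberration best fit the depth dependence. Record complete depth scans with the voltage off and on, and look for a shifted or broadened far interface. Opening the pinhole should recover much of the relative loss. Use an immersion objective, lower the NA if you can spare the resolution, and compare equal fractions of the apparent thickness.
2. Voltage-induced scattering from domains, defects or electrohydrodynamic flow also attenuates every band increasingly with depth. It becomes the favourite if you are using DC or a low frequency, or if the layer contains polymer. Look for cloudiness, stripes or flicker in the polarising microscope. For flow, change to a 1 kHz or faster square wave with no DC offset.
3. Tilt towards the beam axis genuinely weakens bands polarised along the molecule, and can do so for both laser polarisations if the starting state is twisted or unaligned. However, it affects bands unequally and should be symmetric about the middle of a symmetric cell, so it would not explain a steadily growing loss by itself.

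Look under the polarising microscope first, then try the pinhole. Flipping the cell confirms an optical origin if the greater loss stays on the side furthest from the objective.

For orientation measurements, normalise each spectrum to a polarisation-insensitive band of the liquid crystal, such as 625 cm⁻¹ in 5CB, before comparing depths. Otherwise the optical loss can pass for stronger reorientation deeper down. Check that your reference stays constant as you rotate the polarisation on an aligned, untwisted cell, since the correction fails if it depends on orientation. A band from the far substrate makes a useful throughput check, since the glass does not switch, but only the liquid crystal's own band shares the sampled volume. If the correction remains large, use a thinner layer or measure each half from its nearer side.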